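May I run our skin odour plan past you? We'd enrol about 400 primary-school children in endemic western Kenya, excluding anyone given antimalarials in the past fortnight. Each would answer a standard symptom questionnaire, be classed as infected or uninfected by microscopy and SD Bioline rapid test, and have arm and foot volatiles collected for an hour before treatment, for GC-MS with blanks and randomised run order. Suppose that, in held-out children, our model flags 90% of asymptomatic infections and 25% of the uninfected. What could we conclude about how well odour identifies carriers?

Both percentages measure agreement with microscopy and the rapid test, so their meaning depends on what those tests miss. Each becomes unreliable below roughly 50 to 200 parasites per microlitre in field use, and combining them helps little because they miss the same sparse infections. Partly immune schoolchildren in western Kenya often carry such infections. As a rough estimate, 15 to 35% of test-negative children could be infected, and neither the questionnaire nor the treatment exclusion would remove them.

That is enough to change the interpretation. If 20% of the negatives were carriers and odour flagged 90% of them, they would account for 18 of the 25 percentage points of apparent false positives. The false-positive rate in truly uninfected children would be about 9%, giving a specificity near 91% instead of 75%.

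Alternatively, sparse infections might barely alter odour, leaving those carriers flagged at the same 25% as uninfected children. Specificity would then really be 75%, but sensitivity would be overstated. With, for illustration, 150 detected carriers and 50 hidden ones, the model would find only about 74% of all carriers. These two cases give identical observed results, and holding children out cannot separate them because their labels have the same flaw.

The supportable conclusion is that odour picks out about 90% of asymptomatic infections detectable by routine tests. Its sensitivity and specificity for carriage overall remain unknown, and the 25% should not be reported as a true false-positive rate, since it probably includes real carriers. The remedy is to collect a dried blood spot from every child at odour sampling, run sensitive PCR such as 18S or varATS qPCR, and train with PCR-negative controls. Flagging rates should then be reported separately for patent infections, PCR-only infections and uninfected children.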